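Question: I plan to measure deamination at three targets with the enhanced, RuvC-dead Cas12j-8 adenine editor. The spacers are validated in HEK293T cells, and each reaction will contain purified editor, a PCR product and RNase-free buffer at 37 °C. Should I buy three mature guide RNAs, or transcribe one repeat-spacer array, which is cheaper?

Best answer: Guide degradation is the common worry, but purified components in RNase-free buffer largely take care of it. The real choice turns on whether a protein's biochemical limitation applies where you'll use it. In cells it may not: this editor uses plain three-spacer arrays in HEK293T about as well as single guides, by an unknown route.

That finding belongs to cells, however, and your reaction contains none. You are working in just the conditions where Cas12j needs RuvC to process an array, and your RuvC is dead. Expect the transcript to stay uncut, so that weak deamination could reflect the RNA's form rather than the target.

Buy the three mature guides. Preincubate each with editor at the same molar ratio, add its DNA substrate, and take your time course as you normally would.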